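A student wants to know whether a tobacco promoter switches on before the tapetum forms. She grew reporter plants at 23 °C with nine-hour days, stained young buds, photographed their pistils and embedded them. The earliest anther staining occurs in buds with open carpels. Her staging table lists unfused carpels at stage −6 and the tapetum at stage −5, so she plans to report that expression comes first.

**1. Do the photographs support her conclusion?**

They do not. Carpels close slowly, and under short days the inner tapetum appears about two days before their tips fuse. Open carpels therefore occur both before and after the event she cares about. Her anthers may be about one stage older than she thinks.

**2. What should she do with the embedded buds?**

She should section stained and unstained buds, scoring reporter signal, inner tapetum, outer tapetum and carpel fusion separately in each. Tips with distinct epidermises count as unfused, even when touching. She should measure pistils shorter than 3 mm in the sections, then plot every score against pistil length, keeping buds that contradict the table.

**3. What would justify saying that expression comes first?**

Signal should consistently appear at shorter pistil lengths than the inner tapetum does, in anthers that visibly lack that layer. She should include buds whose carpels are only beginning to arch. The two-day estimate rests on limited evidence from one cultivar, so her own sections must establish the order.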